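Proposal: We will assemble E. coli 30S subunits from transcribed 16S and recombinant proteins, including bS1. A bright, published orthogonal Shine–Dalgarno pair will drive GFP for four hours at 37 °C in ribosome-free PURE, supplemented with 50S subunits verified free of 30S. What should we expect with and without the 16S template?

Review: Crediting a signal to one producer on borrowed evidence of selectivity is risky when a stronger producer shares the tube. Native ribosomes can read orthogonal reporters and so imitate assembly. Reports are mixed, from undetectable leak to about 10% of normal expression, so anyone including them should test locally, and consider complementing both the standard strong site and its 16S partner if leak appears.

That error requires native small subunits, however, and your mixture has none. A 50S subunit cannot translate alone. Expect background without the template, and rising fluorescence with it if active subunits form. Brightness is a sensible reason to choose a pair here, so keep yours and proceed as written.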